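A fly geneticist would expect a permanently active receptor to add signal. Yet overexpressing one in the developing wing can lower the signal, probably by taking a partner that the native receptor needs. Adding users of a fixed supply can weaken whatever depends on it.

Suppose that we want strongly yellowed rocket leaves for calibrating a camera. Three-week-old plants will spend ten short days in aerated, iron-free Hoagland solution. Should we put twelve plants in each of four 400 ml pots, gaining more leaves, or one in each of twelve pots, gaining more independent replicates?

The first option also adds users to a fixed supply, shrinking each share.

| Wing | Pot |
|---|---|
| Added receptors | Added plants |
| Shared partner | Dissolved manganese and zinc |
| Weaker signal | Weaker yellowing |

One might expect competition for trace iron to deepen yellowing, but crowded Arabidopsis stays greener. Its chlorosis appears to come partly from manganese and zinc entering through the induced iron-uptake system, and crowded plants accumulate less of both. Rocket may do likewise, leaving the calibration without its yellow end.

Choose one plant per 400 ml and omit only iron, keeping manganese and zinc at full strength. Confirm the choice in rocket by piloting one, four and twelve plants per pot, measuring young-leaf chlorophyll against iron-supplied controls at each density.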